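A tube of the fluorescent protein smURFP can glow brightly while most of its molecules lack pigment. Bacteria urged to make it at full tilt probably outrun their own pigment supply. Give them less of the sugar that switches production on, and a much larger share comes out complete.

Chemists meet something similar when measuring fluorine by forming gallium fluoride in a furnace. Heat is essential, but beyond what formation requires, it lets calcium depress the reading and phosphate inflate it. These systems share no mechanism, only a curve on which useful output climbs, crests and falls.

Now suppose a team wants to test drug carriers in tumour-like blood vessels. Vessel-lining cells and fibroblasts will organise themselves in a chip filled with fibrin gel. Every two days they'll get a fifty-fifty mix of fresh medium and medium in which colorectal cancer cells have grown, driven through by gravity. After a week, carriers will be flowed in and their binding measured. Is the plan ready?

Nothing in it shows which side of the crest the stimulus lies on. The cancer cells' "conditioned" medium is this experiment's sugar or heat, and its useful output is a vessel that liquid can traverse. A tumour-associated marker would reassure as falsely as the glowing tube, because it goes on rising with dose. At half strength or more, the vessels take on extreme shapes and carry flow unreliably. A good carrier could be rejected because it never reached its target.

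No analogy supplies the right dose. Experience, so far qualitative and limited to one cancer line, puts it near one part conditioned medium to two parts fresh, begun at 48 hours. The team should start there, removing the added growth factors VEGF and FGF after the first day. Since some labs grow open, unconditioned networks without removing them, a pilot should try both schedules, with and without conditioning. On day seven, they should choose the condition whose vessels are twisted and widened but still let fluorescent 70 kDa dextran through.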